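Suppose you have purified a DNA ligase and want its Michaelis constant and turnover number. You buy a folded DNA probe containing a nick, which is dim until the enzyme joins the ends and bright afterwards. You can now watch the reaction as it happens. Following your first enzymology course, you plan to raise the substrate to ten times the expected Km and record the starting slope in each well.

But your reporter may give out before your enzyme saturates. A concentrated beacon can respond late, so more substrate appears to mean slower ligation. Treat 300 nM as a provisional ceiling, known from just one system, and look for lags in a few higher wells. Crowd your measurements into about 10 to 225 nM, even if you reach merely twice Km. You sacrifice precision to avoid bias. And before you call any downturn substrate inhibition, measure the amount of product on a gel. If ligation hasn't slowed there, blame the readout.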